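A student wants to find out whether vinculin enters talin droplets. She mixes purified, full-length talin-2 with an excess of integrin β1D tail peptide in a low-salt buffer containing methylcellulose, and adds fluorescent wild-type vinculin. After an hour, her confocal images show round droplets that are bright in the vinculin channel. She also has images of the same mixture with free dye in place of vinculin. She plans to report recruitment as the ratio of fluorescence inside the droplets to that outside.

Talin and vinculin are both autoinhibited, so their droplets appear only when something opens one of the partners.

**Question 1. When does the choice of vinculin construct decide whether droplets form?**

It decides the outcome when vinculin alone must engage closed talin-2. Under low-salt, crowded conditions, both of its head–tail contacts must then be disrupted, by combining N773A/E775A with K944Q/R945Q/K1061Q. Neither N773A/E775A by itself nor the D1 fragment is enough.

**Question 2. Does this student need those substitutions?**

She does not, because her mixture contains excess β1D peptide. The peptide opens and condenses talin-2, and the resulting droplets recruit wild-type vinculin. Her protein is the right one for her question.

**Question 3. How should she analyse the images?**

She should proceed as planned. She outlines the droplets, subtracts the background measured in buffer, and divides the mean intensity inside by the mean outside, using samples of equal age. A ratio clearly above both one and the free-dye value supports the conclusion that vinculin is recruited.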